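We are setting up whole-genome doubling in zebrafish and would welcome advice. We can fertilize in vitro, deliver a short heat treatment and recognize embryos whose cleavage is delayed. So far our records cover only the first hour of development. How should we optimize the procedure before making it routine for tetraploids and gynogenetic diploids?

Most people borrow a start of about 13 or 22 minutes and maximize delayed cleavages. That optimizes doubling while overlooking damage, which depends on what the embryo is doing when heated. Neither the number nor the type of stalls reveals it.

Aim instead between the end of pronuclear fusion and first prophase. This lasts only about two minutes and comes near minute 18 at 28 °C. Begin your two-minute, 42 °C treatment there.

Treat that time as provisional, since the evidence is slim. Establish when fusion finishes by staining DNA and α- and γ-tubulin in unshocked samples taken every other minute from 10 to 30. Then divide several clutches among equally close start times around it, adding both borrowed times.

Retain all evenly cleaving embryos that trail controls by one division, and extend your records. Score shape at one day and, for gynogenetic diploids, swim bladders on days five to seven. Tetraploids die around day five regardless. Report success per selected embryo and per treated embryo. Finally, check for 100 chromosomes in tetraploids, or 50 and no paternal marker in gynogenetic fish.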